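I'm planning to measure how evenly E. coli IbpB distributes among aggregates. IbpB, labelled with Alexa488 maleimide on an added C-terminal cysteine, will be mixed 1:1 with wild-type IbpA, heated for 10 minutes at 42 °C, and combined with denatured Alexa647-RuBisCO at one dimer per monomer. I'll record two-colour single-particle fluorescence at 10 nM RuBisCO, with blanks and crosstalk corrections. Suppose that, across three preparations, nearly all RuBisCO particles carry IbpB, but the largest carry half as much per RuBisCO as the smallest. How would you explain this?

Finding IbpB on nearly every particle means that the large ones have not simply escaped the chaperone. What needs explaining is why its share falls with size.

Could the added cysteine and dye be responsible? IbpB's C-terminal tail helps it oligomerise, so a label there could shift its affinity somewhat. However, the addition leaves the native sequence intact, its IbpA partner is wild type, and the labelled protein evidently joins aggregates throughout the population. All particles also draw on the same IbpB pool. A modest activity change would mainly shift overall loading or average size, so it is an unlikely source of this trend.

Geometry readily gives an effect this large. For compact particles, RuBisCO content rises with volume, while accessible binding sites rise with surface area. IbpB per RuBisCO then falls as the inverse cube root of RuBisCO content, and halving it takes only about twice the diameter, or eight times the RuBisCO. A log-log plot of IbpB against RuBisCO content would have a slope near two-thirds in that case. Growth pushes the same way, because clusters that capture more chaperone early stop growing sooner, while less protected ones keep merging. Your endpoint ratios alone would not separate these contributions.

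The most likely explanation is that IbpB binds throughout the population and, with IbpA, limits growth by covering exposed sticky surfaces. Larger particles bury more of their RuBisCO and so carry less IbpB per molecule.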